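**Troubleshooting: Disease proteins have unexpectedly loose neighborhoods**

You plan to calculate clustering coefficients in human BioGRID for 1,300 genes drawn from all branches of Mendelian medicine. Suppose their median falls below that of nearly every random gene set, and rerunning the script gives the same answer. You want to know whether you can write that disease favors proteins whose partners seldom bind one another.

**Diagnosis.** That comparison mixes disease with function. Human disease lists are enriched or depleted for particular processes, some with distinctive network positions. Matching controls on function narrows most gaps and can reverse one, although many stay significant. Extra random draws leave the imbalance intact.

**Fix.** Remove self-interactions and proteins with over 500 partners. Take Gene Ontology biological process annotations without IEA or IPI evidence, keeping terms with at least 500 genes whose children each have fewer. Analyze only annotated genes.

Draw a non-disease set the size of yours. Propose random single-gene swaps with the non-disease pool, accepting those that lower the summed squared difference from your per-term counts. Stop at zero or 100,000 steps. Make 1,000 such sets, inspect their fit and overlap, and make 1,000 random sets too. Calculate empirical p-values for clustering at the 25th, 50th and 75th percentiles.

**Resolution.** Show both comparisons. Keep your sentence about loose neighborhoods only if clustering remains significantly below the matched sets, and otherwise rewrite it to follow the matched result.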